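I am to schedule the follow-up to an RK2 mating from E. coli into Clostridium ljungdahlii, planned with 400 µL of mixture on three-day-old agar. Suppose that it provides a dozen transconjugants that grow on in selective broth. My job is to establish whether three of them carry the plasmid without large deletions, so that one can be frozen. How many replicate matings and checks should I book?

This is contact-dependent transfer on a damp surface, where cells are probably held together poorly. With this recipient, such conditions give fewer colonies than 100 µL dried down on well-aged agar. If I were reporting a transfer frequency, I would be understating what the system can do.

But my question starts with clones already in hand, and concerns only the DNA inside them. Moisture may well cost us colonies, yet transfers that never happened can't change the digest of a plasmid that did arrive. A dozen is more than I need.

I'll book no additional matings and leave the plates as planned. I'll allow time to recover plasmid from three clones into E. coli, digest it beside the original, and freeze a clone whose pattern matches.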